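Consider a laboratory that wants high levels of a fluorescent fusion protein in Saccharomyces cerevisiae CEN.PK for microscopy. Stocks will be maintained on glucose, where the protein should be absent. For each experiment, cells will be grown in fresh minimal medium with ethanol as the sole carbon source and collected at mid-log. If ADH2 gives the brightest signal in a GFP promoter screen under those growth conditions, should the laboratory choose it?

Choose ADH2. It drives strong expression during growth in fresh ethanol medium and stays off on glucose, which meets both requirements.

An ethanol screen becomes misleading when it is used to predict the late phase of a glucose batch. In CEN.PK in minimal medium, ADH2 remains weak while cells consume their own ethanol after the diauxic shift. For that kind of process, promoters should be chosen from a time course in the production medium, with SSA1 and HXT7 tried first for inducer-free strength.

Here, however, the cells will be collected while growing on freshly supplied ethanol. The screen and the experiment share the same medium and growth phase, so the screen measures what the laboratory needs to know. Whatever causes the weakness in glucose batches has no bearing on this choice. Switching to SSA1 would also bring unwanted expression on glucose.

The laboratory should place the fusion behind ADH2, grow the cells on ethanol as planned, and collect them at mid-log, with the routine check that the fusion is visible and correctly localised.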